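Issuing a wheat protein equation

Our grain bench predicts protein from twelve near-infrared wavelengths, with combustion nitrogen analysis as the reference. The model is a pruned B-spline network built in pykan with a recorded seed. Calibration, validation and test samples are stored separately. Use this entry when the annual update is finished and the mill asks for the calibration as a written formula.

1. Feed all calibration spectra through just before symbolic conversion, because the cache may hold only a mini-batch. Then tune the constants jointly for about 200 steps without the sparsity penalty.
2. **Rerun identical jobs.** From about ten seeds, repeat at least three, including the weakest and your candidate, about six times each, in the same and new sessions. Conversion can succeed or collapse while the network stays the same, so confirm that network scores match.
3. Archive every formula immediately, since its seed may never regenerate it.
4. Compute validation fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from formula outputs e and network outputs n. This exposes bad copies. Fail anything under about 0.5, a tentative limit, and check protein accuracy as well.
5. Choose before testing, to keep the test unbiased. File coefficients, seed and test score with separate within-seed and between-seed medians, ranges and failure counts.
6. Train a Chebyshev-edge version too, on inputs scaled to [−1, 1]. Individual wavelengths can convert poorly, and this version is already a formula.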